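A hasty reader might decide that a receptor hardly matters because deleting its gene barely changes a set of mouse interneurons. Yet with one deletion tool, Htr3A-Cre, about half the marked cells keep normal-range receptor currents, for unknown reasons. Averaging them in shrinks the effect.

Another mouse tool, advertised as marking hindbrain segments five and six, omits the back of six. Neurons born there stay dark and can be assigned the wrong birthplace. In both cases, nominal reach is mistaken for actual reach.

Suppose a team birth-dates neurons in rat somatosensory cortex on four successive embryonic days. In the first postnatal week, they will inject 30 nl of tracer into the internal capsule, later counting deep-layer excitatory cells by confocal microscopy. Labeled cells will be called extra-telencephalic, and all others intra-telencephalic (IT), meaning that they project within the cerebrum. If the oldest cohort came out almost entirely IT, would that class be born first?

The claim would rest wholly on unmarked cells, which include everything a tool fails to reach. Scattered misses, as in the interneurons, blur a difference. Systematic misses, as in the hindbrain, can misplace a whole population. Here the injection is the tool, and an age group could be its blind spot.

In mice, it is. Small capsule injections chiefly label neurons born on embryonic day 13.5 and miss the non-callosal day 12.5 cohort, so classification by exclusion can reverse the birth order. In rats, this remains a suspicion.

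The test is to label IT neurons directly, saturating the corpus callosum before their temporary axons there are pruned. The mouse recipe uses 0.5% fluorescent cholera toxin B at two sites, about 460 nl each, on postnatal day 5, with the opposite hemisphere scored on day 10. After validating timing, volume and filling in rats, the team should claim early IT births only if the oldest cohort takes up callosal tracer.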